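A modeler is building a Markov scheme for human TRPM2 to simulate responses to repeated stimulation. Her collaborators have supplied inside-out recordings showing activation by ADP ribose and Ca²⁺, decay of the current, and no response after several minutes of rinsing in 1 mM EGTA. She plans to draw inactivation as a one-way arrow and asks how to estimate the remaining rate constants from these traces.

The one-way arrow needs testing first. Suppose inactivated channels bind Ca²⁺ with apparent dissociation constant K and recover at rate k₀ only when unoccupied. The unoccupied fraction is 1/(1 + [Ca²⁺]/K), so

recovery rate ≈ k₀/(1 + [Ca²⁺]/K).

Since Ca²⁺ promotes inactivation, detailed balance makes this state the tighter binder. If K is far below the roughly 1 nM remaining in EGTA, the rate becomes k₀K/[Ca²⁺], potentially too slow to see. Her flat traces therefore cannot distinguish a missing return path from a Ca²⁺-blocked one.

She should request equal washes on one patch, first in EGTA and then in 10 mM CDTA at pH 7.1, probed with 1–2 s agonist pulses. Omitting Mg²⁺ lets CDTA reach low picomolar Ca²⁺, and omitting ADP ribose avoids stabilizing the bound state. Partial recovery only in CDTA would support a Ca²⁺-dependent return arrow.

Its constants would be provisional, because the human evidence is qualitative and the picomolar levels are calculated. Recovery may still be negligible in simulated cells, where Ca²⁺ is far higher.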